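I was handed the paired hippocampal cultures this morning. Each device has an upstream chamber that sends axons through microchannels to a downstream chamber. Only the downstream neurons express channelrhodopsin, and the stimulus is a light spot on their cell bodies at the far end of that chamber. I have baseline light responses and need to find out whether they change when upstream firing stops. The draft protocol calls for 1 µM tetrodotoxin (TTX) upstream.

Could TTX disable what I am stimulating? It could if I were pulsing axons inside the channels, where seepage can block conduction despite counterflow. Then I would use CPP and CNQX upstream, at 50 µM each, to keep those axons excitable.

But my light drives downstream cells directly, far from the channels. I don't need the incoming axons to fire at all, so TTX fits. I'll add it as written, keep the downstream medium 2 mm higher, wait 20 minutes, and compare light responses with baseline and a sham exchange.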